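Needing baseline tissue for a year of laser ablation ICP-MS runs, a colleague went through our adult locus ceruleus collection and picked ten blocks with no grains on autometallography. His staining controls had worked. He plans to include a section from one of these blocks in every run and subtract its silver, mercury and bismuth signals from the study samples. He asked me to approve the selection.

Choosing unstained blocks is the natural first move, but it risks subtracting real metal. The stain reveals only reactive inorganic deposits, while ablation measures all forms. On the sparse evidence available, half or more of these blocks could map positive, mainly for silver.

Before approval, he should map silver-107, mercury-201 and bismuth-209 in all ten, using adjacent sections from the same side. He should judge each nucleus against processing blanks and surrounding tissue, keep only blocks negative by both techniques, and label them "metal undetected". He should also line up replacements.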